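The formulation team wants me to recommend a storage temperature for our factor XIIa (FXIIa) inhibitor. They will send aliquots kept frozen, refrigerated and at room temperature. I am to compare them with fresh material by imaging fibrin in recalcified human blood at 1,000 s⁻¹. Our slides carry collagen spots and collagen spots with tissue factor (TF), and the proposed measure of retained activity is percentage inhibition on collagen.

I need a signal big enough to reveal partial loss of activity. Collagen alone gives hardly any fibrin, so percentages there could make a spoiled aliquot look fine through noise.

It would be easy to dismiss the TF spots as bypassing FXIIa. Yet in this kind of run, shutting down FXIIa with corn trypsin inhibitor (CTI) costs those spots more fibrin than it costs plain collagen. They look like my better measuring range.

Different labs get different answers here, and our molecule isn't CTI. Before using the stored aliquots, I'll draw about three donors into citrate alone, with 40 µg/mL CTI, and with fresh inhibitor. Duplicate eight-minute runs will tell me whether the absolute drop is larger on TF by more than the repeat error.

Then I'll choose a dose below the plateau, so that excess drug cannot hide degradation, and add every aliquot at collection. Unless the preliminary runs say otherwise, I'll base the storage recommendation on fibrin removed from collagen/TF, compared with fresh material in the same donor and reported with baselines.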